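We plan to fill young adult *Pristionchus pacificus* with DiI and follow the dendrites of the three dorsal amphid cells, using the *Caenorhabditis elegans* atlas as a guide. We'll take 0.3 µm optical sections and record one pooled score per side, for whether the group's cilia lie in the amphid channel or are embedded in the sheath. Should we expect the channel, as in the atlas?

You are carrying a marker into another species, where it may pick out different cells. That causes trouble when a property is then pinned on the wrong type, as when a mouse "vessel" driver also acts in nerve sheaths and vessels get credit for the effects.

Such a substitution probably does occur in your animals. The atlas's trio is ASK, ADL, ASI, but axon routes and other anatomy suggest that yours is ADF, ASK, ADL, with two cilia on a bulbous base at the anterior cell's tip.

However, your score pools the group and names none of its members. All three send their cilia into the channel under either set of names, so swapping names can't alter the answer. Expect the channel, and score the stacks as planned.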